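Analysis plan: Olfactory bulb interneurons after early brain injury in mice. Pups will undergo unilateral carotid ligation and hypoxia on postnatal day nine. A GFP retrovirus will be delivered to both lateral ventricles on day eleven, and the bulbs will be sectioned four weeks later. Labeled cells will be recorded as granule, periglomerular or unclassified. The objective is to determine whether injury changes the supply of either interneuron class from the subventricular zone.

Sampling will assume a lower labeled yield on the ligated side. The vector marks cells dividing at delivery, predominantly progenitors that are vulnerable to the insult, so stem cell expansion is a poor guide to yield. This expectation rests on limited rat evidence and will be checked in mice.

A pilot collected 48 hours after injection will provide R, the injured-to-contralateral ratio of labeled subventricular cells. Injured tissue sampling will be scaled by approximately 1/R. Hypoxia-only littermates will test the contralateral baseline.

At the endpoint, R will be recalculated from bulb totals, corrected for sampling. Each class will be reported as a count and a fraction, with its count ratio given by bulb R × (injured fraction / contralateral fraction). An increase in labeled neurons will be claimed only if this ratio exceeds one, allowing for variation between animals. Fractions alone could make a shrinking class appear to grow.

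Proliferation at injection and subsequent apoptosis will be assessed in additional littermates. Selective death and altered migration will be considered before any shift is attributed to changed fate.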